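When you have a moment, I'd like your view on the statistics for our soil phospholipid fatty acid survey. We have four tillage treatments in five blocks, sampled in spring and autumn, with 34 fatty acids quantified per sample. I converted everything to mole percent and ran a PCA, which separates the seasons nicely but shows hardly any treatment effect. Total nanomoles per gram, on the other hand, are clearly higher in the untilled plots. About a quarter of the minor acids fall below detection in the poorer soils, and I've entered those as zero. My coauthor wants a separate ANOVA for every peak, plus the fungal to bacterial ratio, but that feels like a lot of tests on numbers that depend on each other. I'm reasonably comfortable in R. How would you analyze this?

I'd analyze biomass and composition separately, since tillage may simply change the amount of biomass. Fit log total PLFA in lmerTest with tillage * season + (1|block/plot), then do the same for the log fungal to bacterial ratio.

For composition, your zeros are nondetects and could mimic a treatment effect. Drop acids missing from most samples, impute the rest with zCompositions using your detection limits, and take centered log ratios.

In vegan, run an RDA for each season with tillage + Condition(block), permuting within blocks. This can reveal effects that season swamps in the PCA. Repeat with only consistently detected acids as a check.

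If your coauthor still wants individual ANOVAs, put them in a supplement with Benjamini-Hochberg correction.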